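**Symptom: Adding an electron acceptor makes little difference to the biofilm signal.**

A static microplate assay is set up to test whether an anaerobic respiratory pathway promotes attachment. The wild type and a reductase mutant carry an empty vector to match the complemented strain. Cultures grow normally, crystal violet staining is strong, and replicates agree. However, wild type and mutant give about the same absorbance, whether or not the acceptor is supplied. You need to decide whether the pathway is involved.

**Possible cause.** Solvent merges two deposits, the ring at the liquid surface and the film on the oxygen-poor bottom. Anaerobic respiration may build mainly the latter. An empty vector can add so much ring that a twofold effect is lost in the total. Why this happens, and in how many strains, is unknown.

**Remedy.** The controls and the inspection before dissolving matter most.

1. Add plasmid-free wild type and mutant to the vector-bearing and complemented strains. This pair tests the gene directly and exposes shifts caused by the vector or its selection.
2. Grow each strain with and without acceptor, using 200 µL per flat-bottom well. Detachable strips are easiest to inspect.
3. Stain, wash and dry. Photograph from the side and below, and give ring and bottom their own scores.
4. If rings dominate or differ among strains, place 50 µL of 30% acetic acid on the bottom, avoiding the walls. Cover for 15 minutes without shaking, then move it all into 50 µL of solvent in a new plate.
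5. Extract the wall with 250 µL for 15 minutes and transfer 100 µL.
6. Read at 590 nm against blanks handled the same way. Multiply each corrected absorbance by its dilution factor and extraction volume, which means 2 × 50 for the bottom and 1 × 250 for the ring.
7. Compare the strains' acceptor responses for bottom, ring and total, having chosen the primary measure in advance.

**Checks.** The two-stage extraction is unvalidated, so pilot it. The first stage should clear the bottom and spare the ring, and the fractions should add up to whole extractions of parallel wells. If they do not, quantify the bottom from images. Verify complementation by assaying the respiration product, such as nitrite or dimethyl sulfide.

If rings prove modest or the effect is large, ordinary whole-well readings are adequate.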